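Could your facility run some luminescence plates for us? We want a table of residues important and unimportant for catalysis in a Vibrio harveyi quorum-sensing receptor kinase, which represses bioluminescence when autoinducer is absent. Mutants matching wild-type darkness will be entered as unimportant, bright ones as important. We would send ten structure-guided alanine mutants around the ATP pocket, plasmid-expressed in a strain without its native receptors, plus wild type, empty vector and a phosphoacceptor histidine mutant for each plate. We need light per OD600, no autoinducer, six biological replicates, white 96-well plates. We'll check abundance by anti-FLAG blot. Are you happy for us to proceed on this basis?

Your controls cover most of what could go wrong with a bright well. Empty vector and the histidine mutant show what no kinase activity looks like, deleting the native receptors removes competing inputs, and the FLAG blot will catch mutants that are simply degraded. Six replicates normalised to OD600 are ample, and leaving out autoinducer puts the receptor in the right state.

The dark wells are harder to interpret. Bioluminescence is a good way to find signalling nulls, because a broken pathway gives an enormous increase in light. Your table asks it to do something further, which is to show that a mutant retains roughly normal catalysis. That only works if light starts rising as soon as kinase activity falls. Here the phosphate passes through LuxU and LuxO to small RNAs that shut down LuxR production, and once there is enough to do that, more kinase makes the cells no darker. With no autoinducer, the receptor is fully active, and plasmid expression probably adds further spare capacity.

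A mutant that had lost most of its activity could therefore be as dark as wild type and be entered as unimportant. That is a particular risk around an ATP pocket, where cellular ATP at millimolar levels can also hide a large loss of affinity. The histidine control only marks the zero-activity end, a normal blot would make the wrong entry more convincing, and extra replicates would measure the same floor more precisely.

We would be glad to run the plates with one change, which is to express the constructs from a tunable promoter across an inducer series, low enough at the bottom that wild type itself becomes bright. Use your planned blot to compare receptor levels in the range where light is changing. Mutants needing more protein to reach half repression are impaired, even if they eventually go fully dark. Those that follow the wild-type curve at matched abundance can be entered as having no detectable defect in cells, which is as close to unimportant as this assay can get.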